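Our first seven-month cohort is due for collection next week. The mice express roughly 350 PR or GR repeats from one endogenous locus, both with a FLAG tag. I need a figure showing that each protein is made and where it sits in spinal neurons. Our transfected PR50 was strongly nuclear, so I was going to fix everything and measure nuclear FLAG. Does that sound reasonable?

Freeze some cord unfixed, because your evidence for polyPR may have to come from lysate. Unlike overexpressed PR50, long knock-in polyPR can escape both tag and repeat staining while its polyGR counterpart shows up well.

Homogenize in RIPA with 2% SDS, sonicate, clear, and run an electrochemiluminescence immunoassay for each repeat, including wild type and the opposite line. Compare transcripts by qPCR from a shared upstream exon junction into FLAG. Try both stains, but if only the extracts are positive, present polyPR as expressed with undetermined localization.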